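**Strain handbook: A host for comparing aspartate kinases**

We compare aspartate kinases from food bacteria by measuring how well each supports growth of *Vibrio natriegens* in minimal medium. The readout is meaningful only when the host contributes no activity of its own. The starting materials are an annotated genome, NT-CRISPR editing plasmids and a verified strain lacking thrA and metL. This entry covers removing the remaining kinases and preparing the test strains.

1. List all native aspartate kinases. There are at least four, and you must know which deletion removes the last activity.
2. **Before that deletion, install a constitutively expressed kinase on a curable helper.** Losing every kinase stops diaminopimelate (DAP) synthesis. Feeding DAP, even with amino acids, apparently cannot compensate in this species, perhaps because uptake is poor.
3. Give the helper a compatible origin and marker, and omit the guide target and homology arms, so that it survives editing.
4. Make the final deletion on normal salt-supplemented medium with selection for both plasmids. The helper keeps DAP synthesis running.
5. Attempt the same edit with an empty vector on supplemented DAP medium. The warning rests only on failed constructions in one background, so this checks it in ours.
6. Genotype by flanking PCR and sequencing, because complemented mutants will not require DAP.
7. Cure the editing plasmid, then introduce each test kinase before curing the helper, so that cells always have a working enzyme. A helper that cannot be cured suggests inadequate test activity.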